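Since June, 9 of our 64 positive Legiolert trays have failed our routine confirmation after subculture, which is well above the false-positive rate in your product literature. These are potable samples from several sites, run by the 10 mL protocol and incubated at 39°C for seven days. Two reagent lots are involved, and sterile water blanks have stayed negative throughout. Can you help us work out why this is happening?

The likeliest cause is non-target bacteria, such as Pseudomonas, turning wells positive, followed by real L. pneumophila being overgrown on subculture. Less often, L. pneumophila may be wrongly rejected because it grows weakly without cysteine and also fails latex. Two lots and clean blanks make faulty reagent unlikely.

To distinguish these, subculture positive wells on reading day onto GVPC, BCYE and blood agar, both diluted and after five minutes in pH 2.2 acid buffer. Incubate at 36°C for up to ten days, and run L. pneumophila (mip) PCR on the well liquid for a quicker answer.

A strong PCR signal without typical colonies points to failed recovery, so adopt acid treatment and GVPC routinely. Keep typical but latex-negative colonies that grow weakly without cysteine as presumptive until mip PCR or MALDI-TOF identifies them. Negative PCR across several wells with blood agar growth suggests cross-reaction, so identify the isolate and send technical support the result, lot numbers and tray photographs.

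Also check whether failures cluster by site, and that trays stay humidified at 39 ± 0.5°C.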